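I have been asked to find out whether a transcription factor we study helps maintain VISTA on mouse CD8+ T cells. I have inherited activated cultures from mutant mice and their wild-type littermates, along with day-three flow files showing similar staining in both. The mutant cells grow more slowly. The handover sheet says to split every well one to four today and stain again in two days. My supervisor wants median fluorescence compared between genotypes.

A VISTA histogram from cultured CD8+ cells reflects both what the cells can express and how crowded they have recently been. Mouse blasts can stay positive long after activation, but reseeding them under roughly 3 × 10⁶/mL clears the surface protein within 24 hours. Kept dense, they retain it for 72 hours or more.

That makes the fixed split ratio my main worry. Both genotypes could go negative, and I might write that off as a normal consequence of activation. Their different growth rates could also leave them at different densities, letting a growth defect pose as regulation of VISTA. I need to seed by count.

First, I will stain an aliquot of each culture for a baseline, with an isotype control.

Second, I will wash, count live cells and bring both genotypes to the same concentration, at least 3 × 10⁶/mL. Dividing the count by that figure gives my volume ceiling. Nine million mutant cells would get at most 3 mL, and 18 million wild-type cells at most 6 mL. A poor yield just means fewer wells.

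Third, I will plate 200 µL per well in flat-bottom 96-well plates. If I need larger wells, I will also keep about 2 × 10⁶ cells/cm², since nobody knows whether the cells need contact or something secreted.

Fourth, I will check counts, viability and medium color daily. I will feed by swapping equal volumes of medium and keep the genotypes matched without going under the floor.

Fifth, I will stain at 24 and 48 hours, straight after harvest.

The cutoff comes from a single laboratory, and my plating and feeding details are reasonable guesses. With spare cells I will try 0.5, 1, 2, 3 and 5 × 10⁶/mL on the same staining schedule, then use the lowest density that keeps wild-type cells healthy and positive for the definitive comparison.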